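A biochemist would ordinarily take it that two proteins recovered together have kept their contacts. Yet a mutant Alix fragment can lose one attachment to its partner Gag and still be recovered through a second, so the damage goes unreported.

Microscopists can be equally misled by lamins, which form a mesh inside the nucleus. A mutant that assembles poorly still sits at the rim if its lipid tail tethers it there. Both defects pass inspection because something else does the holding.

**Exercise.**

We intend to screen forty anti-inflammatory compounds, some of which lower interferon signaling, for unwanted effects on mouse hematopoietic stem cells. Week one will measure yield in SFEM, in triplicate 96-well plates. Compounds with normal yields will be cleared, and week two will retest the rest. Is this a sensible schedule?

**Solution.** Clearance rests on one endpoint, which an alternative support could keep normal. Basal interferon signaling is the damaged attachment, and inflammatory cytokines are probably the tether. Harmful compounds could thus leave the screen before anyone retests them.

Albumin-containing SFEM promotes differentiation and cytokine production, and can hide interferon-linked dependence even at higher doses. Move the first round into low-inflammation medium with 0.1% polyvinyl alcohol, or run both media together. Include 5 µM E3330, an APEX1 redox inhibitor that should roughly halve seven-day stem cell numbers in polyvinyl alcohol. Advance a compound as apparently harmless only if absolute counts hold up in that medium while this control lowers them.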